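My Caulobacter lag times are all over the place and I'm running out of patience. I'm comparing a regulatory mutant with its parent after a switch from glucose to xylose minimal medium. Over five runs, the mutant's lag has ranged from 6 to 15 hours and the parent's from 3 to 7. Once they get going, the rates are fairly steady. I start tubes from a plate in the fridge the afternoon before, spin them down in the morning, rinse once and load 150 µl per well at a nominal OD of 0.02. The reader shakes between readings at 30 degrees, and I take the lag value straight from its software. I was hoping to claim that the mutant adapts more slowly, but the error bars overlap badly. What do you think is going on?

My best bet is that your cells enter each run in a different physiological state. An ageing fridge plate and one overnight culture give variable recovery and harvest density, and a regulatory mutant may be especially sensitive to both. Check whether the long lags went with older plates or unusual morning ODs.

Streak fresh from the freezer, grow a starter, then dilute into glucose minimal medium and keep it exponential for at least six doublings. Harvest both strains at the same OD, around 0.3. Setting up several overnight dilutions ensures that one is ready in the morning.

The next suspect is the transfer. Variable glucose carryover changes early growth, while cold medium and delays add stress. Wash twice in warm medium without carbon, keep the timing fixed and measure OD after washing. Caulobacter pellets are easily lost, and half the intended inoculum adds a full doubling time to any threshold-based lag.

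The software could also contribute, since OD 0.02 in 150 µl is near the detection floor. Start at 0.05, subtract blanks, plot log OD and take lag as the point where the exponential fit meets the starting density. Replotting your existing curves is the quickest check. If the scatter shrinks, the analysis was partly responsible.

Next time, run three independent cultures per strain and split each washed suspension into xylose and glucose. Variable lag on returning to glucose implicates the preculture or handling, whereas extra mutant delay only on xylose supports slower adaptation. If the scatter persists, follow the shift in shaken flasks with viable counts, since cell death can masquerade as lag.

Your claim may well survive. Overlapping error bars don't settle it when both strains shift together between days, so calculate mutant minus parent within each run and put a confidence interval on those five differences. If the mutant also grows more slowly, compare lags in units of doubling time too.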